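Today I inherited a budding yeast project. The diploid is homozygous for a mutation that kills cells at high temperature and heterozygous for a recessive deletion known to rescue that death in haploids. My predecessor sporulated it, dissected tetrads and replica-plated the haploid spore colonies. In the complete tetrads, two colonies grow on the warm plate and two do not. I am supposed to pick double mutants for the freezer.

Can I trust growth to tell me the genotype? I could not if the survivors might include heterozygotes, because a supposedly recessive suppressor can work in one copy. That is why most clean offspring of an Arabidopsis atips1 plant heterozygous for sid2 are not double homozygotes.

But my colonies are haploid. Each has either the deletion or the intact gene, so dominance never enters into it, and 2:2 is just what I should see. I will take the colonies that grew warm as double mutants, streak them from the master plate and freeze them.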